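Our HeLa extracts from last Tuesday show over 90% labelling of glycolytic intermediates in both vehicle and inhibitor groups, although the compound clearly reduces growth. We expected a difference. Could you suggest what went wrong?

Most likely nothing failed, and the labelling simply reached its plateau. Assuming you used uniformly labelled glucose, glycolytic intermediates in HeLa cells label within seconds to minutes. After that, enrichment tells you where the carbon came from, and a pathway running at half speed will still exceed 90%.

I'd consider these explanations, in order:

- The labelling period was too long. Pretreat as usual, then switch to warm tracer medium containing the same glucose and inhibitor concentrations, and sample at about 15 seconds, 30 seconds, and 1, 2, 5 and 15 minutes. Aspirate and quench immediately with 80% methanol on dry ice. Compare pool sizes too, because a smaller pool labels faster at the same flux.
- The inhibitor wasn't acting during labelling. A reversible compound can wash out quickly if omitted from the tracer medium, and a slow effect may need longer pretreatment. Match the dose and exposure to your growth assay.
- The compound reduces growth without slowing glycolysis. This becomes the best explanation if glucose consumption and lactate output per cell are unchanged.

Start by reopening Tuesday's data and summing all isotopologues for each metabolite, normalised to cell number or protein. Accumulation before the target enzyme and depletion after it would suggest a block despite identical percentages. Look at citrate, glutamate and serine too, as they label more slowly and may still show a difference.

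The quickest deciding experiment needs no tracer. Measure glucose consumption and lactate release over four to eight hours with plate assays, using dialysed serum, triplicate wells and a cell-free blank. Keep the volume low enough to see glucose fall, normalise to cell number, and include 10 to 20 mM 2-deoxyglucose as a positive control for reduced lactate output.

If lactate output falls, you have your evidence, and the short time course becomes optional. If it doesn't, confirm target engagement and look at respiration or glutamine use before repeating the glucose tracing.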